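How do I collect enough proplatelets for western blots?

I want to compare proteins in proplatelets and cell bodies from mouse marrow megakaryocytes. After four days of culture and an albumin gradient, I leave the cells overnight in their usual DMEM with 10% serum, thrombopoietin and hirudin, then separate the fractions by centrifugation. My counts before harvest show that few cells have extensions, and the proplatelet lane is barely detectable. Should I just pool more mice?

Try raising the fraction of productive cells first. Pooling gives you more cells, but leaves them in serum, which reduces proplatelet formation.

Continue using serum during maturation so that they become polyploid. Right after the gradient, wash gently and transfer them to warm DMEM with no serum. More should produce proplatelets over the next 24 hours, apparently because they arrest in G1, where nearly all extension happens. Hirudin becomes optional, although marrow cultures in serum usually need it.

Experience across labs is mixed, so check before scaling up. Divide three or more independent preparations between the old and new media at equal cell numbers and thrombopoietin levels. Follow them hourly and work out 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Look at absolute numbers and viability too, since dying cells can both inflate the score and contaminate your fraction with debris. Make sure the extensions are beaded and tubulin-positive, then size your harvest from the protein recovered.

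Confirm key blots with serum-containing samples, particularly for cell cycle proteins or anything related to tip size.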